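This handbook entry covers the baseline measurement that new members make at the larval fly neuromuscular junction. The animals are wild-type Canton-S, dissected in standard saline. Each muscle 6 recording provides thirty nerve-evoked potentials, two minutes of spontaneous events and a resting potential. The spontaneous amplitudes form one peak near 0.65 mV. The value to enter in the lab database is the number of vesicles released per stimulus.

1. Take each muscle's mean miniature amplitude as its quantal size, q. This works when a mini represents one vesicle. That assumption can fail at hyperexcitable terminals, such as those with gain-of-function calcium channels, where minis can stay enlarged even in tetrodotoxin and q must come from evoked responses in low calcium. These larvae are wild type with ordinary minis, so no calcium titration is needed.
2. Confirm that the resting potential and input resistance held steady, because drift would change the voltage that each vesicle produces between the two sets of measurements.
3. Average the thirty evoked amplitudes to obtain V, since release varies from one stimulus to the next.
4. Subtract the resting potential from the reversal potential to obtain D, the driving force.
5. Calculate vesicles per stimulus as m = V/[q(1 − V/D)]. The extra term approximately corrects for nonlinear summation, which makes the plain ratio too low for large responses.
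6. Enter m for each muscle together with the bath calcium concentration, because release depends steeply on calcium.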